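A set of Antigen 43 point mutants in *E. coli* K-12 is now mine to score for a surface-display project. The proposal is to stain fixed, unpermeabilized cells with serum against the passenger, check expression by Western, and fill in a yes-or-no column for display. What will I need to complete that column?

A "no" needs more than darkness. In *Shigella flexneri*, serine replacements at IcsA's paired cysteines abolish staining by a polyclonal without stopping export or blot detection. I don't know that Antigen 43 does this, so I'll check.

I'll give intact dark mutants proteinase K, first finding conditions where wild-type passenger is digested and a protease-sensitive periplasmic protein survives in both strains. For confirmation I'll stain a passenger tag, validating its position in wild type. Mutants that digest normally and show the tag get a "yes".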